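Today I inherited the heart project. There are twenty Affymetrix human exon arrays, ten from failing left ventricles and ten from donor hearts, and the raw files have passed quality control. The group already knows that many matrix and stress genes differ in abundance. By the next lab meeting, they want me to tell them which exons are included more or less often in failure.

Most people would reach for PLIER on exons and IterPLIER on genes, since IterPLIER picks probes that follow the gene. But I will be calculating SI = ΔE − ΔG, the exon's log2 change minus the gene's. IterPLIER tends to stretch ΔG relative to ΔE, probably by favoring bright probesets. An induced collagen gene would then show negative SI, which I would misread as skipping. A repressed gene would show false inclusion.

So I need RMA on both sides. I will run `apt-probeset-summarize -a rma` separately for core probesets (`-s`) and core meta-probesets (`-m`), and use the log2 values directly. With DABG, I will define presence as p < 0.05 in at least five hearts of a group. I want uniquely hybridizing exons present in either group, from genes with at least half their exons present in both. Then I can test exon minus gene between groups.

My first slide will plot SI against ΔG, and it should be flat. A downward slope would send me back to the summarization. The exons remain candidates until we have RT-PCR.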